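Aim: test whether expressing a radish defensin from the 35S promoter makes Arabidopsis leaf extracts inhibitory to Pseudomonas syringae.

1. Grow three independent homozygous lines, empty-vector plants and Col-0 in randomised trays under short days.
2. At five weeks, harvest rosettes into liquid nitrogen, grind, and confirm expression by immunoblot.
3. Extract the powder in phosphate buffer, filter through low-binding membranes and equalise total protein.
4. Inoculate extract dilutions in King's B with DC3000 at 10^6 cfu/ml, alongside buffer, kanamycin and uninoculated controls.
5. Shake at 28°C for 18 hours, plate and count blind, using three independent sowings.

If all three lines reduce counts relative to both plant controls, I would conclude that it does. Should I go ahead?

Colony counts reflect how many bacteria can still grow after 18 hours, so leaf pigment and cloudy extract cannot imitate the result. My main question is whether counts could fall in these three lines if the defensin did nothing.

Crushed Arabidopsis makes its own antibacterials, especially isothiocyanates released from glucosinolates. However, DC3000 is relatively well equipped to tolerate them, and the empty-vector and Col-0 extracts undergo the same chemistry at equal total protein. Nutrients supplied by the extract are covered by the same comparison. An insertion might disturb defence metabolism, but that is unlikely to happen in three independent lines. Carryover of a selection agent is implausible in homozygous plants grown in trays, while filtration and uninoculated controls address resident microbes.

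A real effect could be hidden. Radish defensins are best known as antifungals, salts in King's B may weaken their activity, and cultures could catch up by 18 hours. Some peptide might also be lost with the debris despite the low-binding filters. These possibilities would limit what I could say about a negative result, but they would not create the proposed positive one. A cationic peptide could clump cells and lower colony counts, although I doubt this would dominate at the concentrations in diluted crude extract, in shaken, salt-containing medium.

Finally, expressing the defensin might stimulate the plant's own defences, so that another molecule does the inhibiting. That would matter for a claim that the peptide acts directly on the bacteria. The stated claim is only that expression makes the extracts inhibitory, which holds by either route.

I would go ahead as planned. If expression had no effect, I would expect the lines to resemble both plant controls, so I am fairly confident that a consistent reduction across all three carries little risk of misleading you.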